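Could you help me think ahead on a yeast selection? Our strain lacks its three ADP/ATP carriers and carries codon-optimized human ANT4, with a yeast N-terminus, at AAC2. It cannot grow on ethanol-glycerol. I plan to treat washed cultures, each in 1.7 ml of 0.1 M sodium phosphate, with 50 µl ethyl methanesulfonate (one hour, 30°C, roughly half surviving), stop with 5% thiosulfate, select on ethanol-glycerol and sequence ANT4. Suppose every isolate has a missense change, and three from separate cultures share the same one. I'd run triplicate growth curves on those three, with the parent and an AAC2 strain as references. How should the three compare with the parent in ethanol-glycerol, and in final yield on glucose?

I'm ultimately measuring biomass, so I'll follow the carbon and its ATP. Ethanol and glycerol support growth only if ATP made in the mitochondrial matrix reaches the cytosol. The parent fails at that export step, whereas any true isolate has already overcome it well enough to form a colony.

Could the rescue come from elsewhere? EMS leaves mutations throughout the genome, and sequencing ANT4 misses those. But for ANT4 to be a bystander, every isolate would need an incidental hit in roughly one kilobase of a twelve-megabase genome. With roughly tens to a hundred mutations per survivor, I'd expect that in under one percent of isolates. The same substitution in three separate cultures is far beyond EMS's sequence preferences. A required second mutation would also have to arise each time, which is unlikely. Background damage could more plausibly slow an individual isolate.

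On glucose, all the strains first ferment, leaving most of the carbon as ethanol and carbon dioxide. The parent stops there, with its ethanol stranded in the medium. The mutants can recover that ethanol as biomass after the diauxic shift. Evaporation or poor aeration could shrink the gain, but shouldn't erase it in ordinary shaken cultures.

I expect all three to grow clearly in ethanol-glycerol, broadly alike though not necessarily as fast as the AAC2 strain, while the parent stays essentially flat. On glucose, they should reach a higher final density than the parent, toward the AAC2 level. I'd follow those curves for two to three days to capture the respiratory phase.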